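Can a process still work under observation and yet be abnormal?

Glowing probes that bind an engineered RNA leave it able to make protein. At higher doses in some cells, however, both RNA and protein increase, probably because the bound message survives longer.

Markers for the lipid PI3P leave cells exporting recycled cargo on time. Meanwhile, they soak up the lipid, and the central recycling station disperses. Both tools disturb a process without stopping it.

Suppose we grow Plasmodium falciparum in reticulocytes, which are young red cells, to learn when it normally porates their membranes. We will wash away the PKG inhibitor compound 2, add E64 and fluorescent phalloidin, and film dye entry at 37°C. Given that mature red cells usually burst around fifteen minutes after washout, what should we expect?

Every cell meets a reagent that acts on the pathway, and surviving steps can change unnoticed.

| Part | Parallels | Here |
|---|---|---|
| Tool | RNA probe, lipid marker | E64 |
| False reassurance | Protein made, cargo exported | Poration occurs |
| Disturbance | Abundance, position | Possibly timing |

Suspect late poration, which could wrongly be attributed to reticulocytes. The direction comes from mature cells, where E64, besides preventing bursting, can roughly double the wait for vacuole rupture and poration and may hide differences between lines. The cause is unknown and reports conflict.

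Measure times and set the window without E64, beginning within 4.5 minutes and piloting to about 30. Check for the delay in reticulocytes by comparing vacuole rupture with a separate E64 arm.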